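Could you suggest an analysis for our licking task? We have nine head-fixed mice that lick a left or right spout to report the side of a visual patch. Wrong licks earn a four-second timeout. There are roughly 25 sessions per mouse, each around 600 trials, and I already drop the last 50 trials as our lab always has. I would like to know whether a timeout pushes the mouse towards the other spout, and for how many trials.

Make your headline estimate from trials that a latent-state model identifies as engaged. Mice sometimes stop watching and lick one spout repeatedly. Since skilled mice otherwise miss little, these bouts supply an outsized share of timeouts, and pooling can make a mouse that switches look like one that repeats. Dropping final trials misses bouts from which it recovers, whatever cutoff you use.

1. Within each session, let win_k be the choice k trials ago (right +1, left −1) if rewarded, and zero otherwise. Define err_k likewise for timeouts. For each mouse, fit logit P(right) = session bias + contrast terms + Σ(a_k·win_k + b_k·err_k), for k = 1 to 7. A negative b_k indicates switching.

2. Plot b_k against lag, and repeat probability against consecutive timeouts. A positive plateau in the first or a rise in the second points to contamination.

3. Fit a GLM-HMM, which is a hidden Markov model whose states each have a logistic choice model. Give it stimulus and bias inputs, restart it several times, and compare one to four states on held-out sessions. Each spout may need its own biased state. If one state does equally well and both plots look clean, you can pool.

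4. Call a state engaged if its psychometric curve is steep and easy errors are rare. Assign trials at a posterior above 0.8, then try other cutoffs.

5. Refit engaged and disengaged trials separately, retaining the original lags. Show both beside the pooled fit, with intervals across mice and error counts, since engaged errors may be scarce.

6. Redraw both plots for engaged trials. Removing repetitive runs can itself produce switching, so also put simulated mice with changing states and no history effects through every step, and compare your weights with theirs.

The reversal has support from just one task, so settle the states without regard to the sign they give.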